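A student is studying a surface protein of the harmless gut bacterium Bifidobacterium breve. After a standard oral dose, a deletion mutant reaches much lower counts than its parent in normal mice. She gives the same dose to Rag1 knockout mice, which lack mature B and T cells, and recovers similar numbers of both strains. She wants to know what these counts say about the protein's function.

Start with how a count arises. In a simple model, a dose D would yield a burden aD, where a summarizes attachment, survival and growth. The gut supports at most K organisms, so the observed burden is:

B = aD / (1 + aD/K).

When aD is far below K, B is about aD, and the ratio between strains reflects their different abilities. When aD is far above K for both, each burden is about K, and the ratio approaches one.

Removing adaptive immunity can raise a for both strains equally and push both toward K. The gap then vanishes even if the protein has nothing to do with immunity. Her equal counts are therefore inconclusive. The term she controls is D, which leads to these steps:

1. Pilot both strains in Rag1 knockouts at the standard dose and at least one tenfold lower dose.
2. Choose a dose where the parent colonizes reliably, well above the detection limit, and the strains separate. If none separates them, report the range.
3. Confirm in about ten fresh mice per group, including a complemented mutant. Report every dose.
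4. Run both hosts at the same doses. Calculate gap = mean log10 parent burden − mean log10 mutant burden, and test the strain-by-host interaction at each dose. An undetectable mutant makes the gap a lower bound.
5. Sample normal mice around day three, before adaptive responses develop. Measure antibodies later. If the parent induces them and the mutant does not, the mutant may never have established itself.

A gap in the knockouts shows a function independent of adaptive immunity, without excluding an additional immune role. Immune dependence becomes credible if the strains stay equivalent near the parent's colonization threshold and the normal host's gap emerges alongside adaptive responses.

The ceiling model is plausible but untested. She can check whether parent counts stop rising with dose.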